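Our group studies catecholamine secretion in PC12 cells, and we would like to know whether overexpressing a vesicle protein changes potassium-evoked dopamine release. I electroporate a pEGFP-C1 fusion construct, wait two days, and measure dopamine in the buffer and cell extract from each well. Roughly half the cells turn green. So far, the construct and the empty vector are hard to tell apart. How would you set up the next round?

Pilot a single day of G418 selection before the release assay, using the neomycin resistance already on your vector. Dopamine from untransfected cells is shrinking any difference by about half, and extra wells will not restore its size.

In electroporated RBL-2H3 cells, this brief treatment can turn a half-positive culture into one approaching 90%. The evidence is limited to that line and the speed is unexplained, so PC12 cells need their own test.

Start with at least twice your usual cell number. After 24 hours of recovery, treat dishes for 24 hours with a range of doses that includes zero and 0.6 mg/ml. Count survivors and measure the green fraction of live cells by flow cytometry. Adopt a dose only if it enriches well while preserving evoked release and low basal release in controls.

Then treat construct and vector cultures identically, rinse away dead cells, and assay equal viable numbers. Divide released dopamine by released plus cellular dopamine. Confirm increased fusion protein by blotting, and include a known enhancer before accepting a negative answer.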